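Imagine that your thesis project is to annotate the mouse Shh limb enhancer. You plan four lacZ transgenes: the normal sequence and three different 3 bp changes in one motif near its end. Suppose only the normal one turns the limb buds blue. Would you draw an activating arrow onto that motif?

Notice that every mutant still contains the altered region. This enhancer can be silenced by substitutions yet drive a reporter when truncated past them. The leading explanation is that local damage disables the remainder; a less favored one is that truncation discards an activator site together with an opposing repressor site. So run truncations alongside. If they stain, invert the region with and without a substitution to test arrangement, and mutate neighbors, alone and with that substitution, before rejecting activation. Calling the region unnecessary for Shh itself takes a native edit. For now, leave the arrow off.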